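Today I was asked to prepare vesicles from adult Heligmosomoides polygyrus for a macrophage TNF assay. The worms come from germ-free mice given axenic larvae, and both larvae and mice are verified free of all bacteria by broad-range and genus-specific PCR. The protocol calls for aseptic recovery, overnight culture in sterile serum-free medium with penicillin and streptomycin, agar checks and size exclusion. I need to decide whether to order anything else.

Worms from an ordinary gut can bring along mycoplasma, which survives standard antibiotics, goes unseen on plates and ends up among the vesicles. With those, I would use ciprofloxacin during washing and culture and test every harvest for it.

Here, however, both hosts and larvae are verified bacteria-free, so the worms have no gut flora to carry over. Another antibiotic would add unknown effects on vesicles with nothing to remove. I will follow the protocol as written, with our usual aseptic handling, contamination checks and assay controls.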